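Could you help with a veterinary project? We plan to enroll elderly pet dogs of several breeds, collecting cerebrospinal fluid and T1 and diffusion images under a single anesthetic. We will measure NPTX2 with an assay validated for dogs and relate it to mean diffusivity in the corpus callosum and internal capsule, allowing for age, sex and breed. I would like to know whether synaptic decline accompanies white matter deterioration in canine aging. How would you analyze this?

Plan on two models per tract. In middle-aged and older people without dementia, lower NPTX2 goes with higher diffusivity, but the relationship weakens and generally loses significance once ventricular volume is included. Masking by anisotropy and adding customary covariates fail to expose that. It is not established in dogs, so treat it as something to check.

Segment the ventricles and intracranial space on each T1 image. Regress total ventricular volume on intracranial volume and standardize the residuals. Fit your intended model, then add that variable, using the same dogs. Give both NPTX2 slopes with confidence intervals. Where the first is clear, calculate attenuation as 1 − (adjusted slope / original slope).

A slope that shrinks until its interval spans zero cannot be separated from ventricular enlargement. One that hardly changes but has an interval spanning zero is just imprecise. Shrinkage does not prove an artifact: dilution and voxel contamination could produce it, but so could true degeneration. Write both models into your protocol now, and publish both.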